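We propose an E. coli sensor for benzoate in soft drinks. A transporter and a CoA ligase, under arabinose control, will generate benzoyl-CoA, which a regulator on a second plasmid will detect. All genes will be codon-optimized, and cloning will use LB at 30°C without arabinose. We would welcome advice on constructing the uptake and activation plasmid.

Poor translation of foreign genes is the customary objection, but codon optimization should address that. My concern is a reaction with no outlet, restrained only by withholding inducer. Genes seldom fall wholly silent, and a sensitive system exposes what remains. In flies, a reporter for neuronal output sites can stain a brain region where it was never directed, possibly through expression without its activator.

Here, background transporter and ligase would meet traces of benzoate derivatives from yeast extract, probably trapping scarce CoA in a thioester that the regulator merely binds. Correct clones could be lost, making a workable sensor seem unbuildable.

Because this pair alone can be unclonable, I recommend a larger plasmid that also carries a consumer, such as biphenyl synthase, which releases CoA. Even a slow one may suffice. Install it no later than the step joining transporter and ligase, verify both activities, and calibrate the sensor with the consumer present.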